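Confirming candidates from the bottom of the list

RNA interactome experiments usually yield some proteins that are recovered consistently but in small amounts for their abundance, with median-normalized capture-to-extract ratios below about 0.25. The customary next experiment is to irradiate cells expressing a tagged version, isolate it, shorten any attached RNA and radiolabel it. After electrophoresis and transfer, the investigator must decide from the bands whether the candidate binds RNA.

It is tempting to accept label at the predicted mass and assign everything else to other proteins. That reading misses a candidate whose binding resides in a rare form of different mobility. Evidence for this pattern is limited, so test it as follows.

1. Load inputs and immunoprecipitates washed with 1 M NaCl. Include tagged cells with and without UV, untagged cells and an established binder.

2. Record radioactivity over the entire membrane, then detect the tag on that membrane at several exposures. Rare forms may be visible only in long exposures of the immunoprecipitate.

3. Compare every radioactive band with every tag band, however far from the predicted mass. This is the step that prevents a binder from being discarded. Neither signal should occur in untagged cells. Unmatched label may belong to a partner.

4. Examine matched positions without UV. An unlabeled tag band there shows that crosslinked RNA did not cause the shift, but does not show that cells contained the form. For a band seen only after UV, consider an RNA adduct or crosslinked partner and titrate the RNase.

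5. Exclude cleavage after lysis before reporting a subpopulation, above all for faster bands. Ask whether the band accumulates in incubated lysate, diminishes with protease inhibitors or vanishes when the other end is tagged.

6. Divide each species' background-subtracted radioactivity by its own unsaturated tag signal. If it forms a fraction f of recovered protein, normalizing to the total understates labeling by a factor of 1/f. Take its cellular share from the input, since purification can enrich it.

7. Repeat under any condition known to raise interactome enrichment. The form and its label should increase together.

A blank main band may still bind RNA, since signal also depends on labeling efficiency, and a wholly blank lane leaves binding unconfirmed. Use denaturing repurification and mass spectrometry to distinguish a modification, an isoform and an SDS-stable complex.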